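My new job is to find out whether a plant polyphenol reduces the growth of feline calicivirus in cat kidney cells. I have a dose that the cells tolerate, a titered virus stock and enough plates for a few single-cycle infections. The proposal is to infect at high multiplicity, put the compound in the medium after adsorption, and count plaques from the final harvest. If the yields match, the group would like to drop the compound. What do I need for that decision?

The usual approach is to leave the compound on throughout and compare final titers, but a negative result would then cover just one schedule. It is tempting to think that a compound present at every stage has been tested against every stage. That reasoning fails for enterovirus D68 in H1HeLa cells. There, 20 mM ammonium chloride kept on from the end of adsorption leaves the final yield of a single cycle normal. First added at three hours, during exponential growth, the same dose cuts titer sharply and lowers viral RNA.

That reversal isn't established for my polyphenol or my virus, so I need to check it directly. More wells or an added RNA assay won't do the job if they all share one addition time.

First I will run a drug-free, single-cycle growth curve and find where the exponential rise starts and ends. Its midpoint will be my second addition time. I won't borrow three hours from the enterovirus, or just pick a convenient late hour, since adding too late can miss an effect.

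Next I will infect parallel cultures. One group will get the compound just after adsorption, and another will first get the identical dose at the midpoint. In both, it stays on until harvest. Each group needs its own compound-free control, with the same solvent and matching medium changes.

Then I will harvest them all together, count plaques and express each titer as a fraction of its control.

If the later addition gives the larger drop, the schedule matters here. I will call that a drug-sensitive window, since timing alone won't tell me which step is affected. If continuous treatment lowers yield, that already shows sensitivity. If neither does, I will report no reduction at this dose on either schedule. The compound stays on our list until I have the midpoint titers.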